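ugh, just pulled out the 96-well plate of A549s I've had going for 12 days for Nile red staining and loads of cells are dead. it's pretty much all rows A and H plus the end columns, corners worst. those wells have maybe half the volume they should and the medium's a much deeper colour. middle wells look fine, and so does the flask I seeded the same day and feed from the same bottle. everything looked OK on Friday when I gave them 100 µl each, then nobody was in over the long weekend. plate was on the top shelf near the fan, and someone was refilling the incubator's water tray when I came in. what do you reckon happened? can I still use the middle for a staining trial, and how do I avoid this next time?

That's almost certainly evaporation. The water tray probably ran low or dry over the weekend, and the fan dried the most exposed wells fastest. Losing half the volume roughly doubles the salt concentration, which kills cells, and concentrates the phenol red. Your healthy flask clears the medium and the cell stock.

Yes, use the middle for a staining trial. Check the volume in a few wells with a pipette, and choose those near 100 µl with normal-looking cells, probably C3 to F10. Feed them now, or fix in 4% formaldehyde for 15 minutes and keep them in PBS in the fridge. Avoid methanol and detergents, which disrupt lipid droplets. They'll be fine for working out dye concentration and imaging settings, starting around 1 µg/ml Nile red for 10–15 minutes in the dark. Use a fresh plate for quantitative comparisons, since even mild stress can change lipid droplets.

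For the next plate:

- Fill the outer 36 wells with 200 µl sterile PBS or water, top them up at feeds, and seed only the inner 60.
- Give the cells 200 µl every two to three days, including just before a long weekend.
- Check the water tray every Friday, and use a lower shelf away from the fan and door.
- If you need all 96 wells, use a plate with a fillable moat, or keep it in a vented box with a dish of sterile water.

Ask whoever refilled the tray whether it was dry. If so, warn anyone else with plates in there. If it still had plenty, check the door seal and weigh a water-filled plate before and after a weekend in the new spot before committing another 12 days.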